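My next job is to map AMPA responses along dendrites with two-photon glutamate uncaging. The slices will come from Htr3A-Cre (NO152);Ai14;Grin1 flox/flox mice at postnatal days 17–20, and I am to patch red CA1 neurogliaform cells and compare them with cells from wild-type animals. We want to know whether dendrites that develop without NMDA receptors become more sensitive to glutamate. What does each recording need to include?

I can't take red to mean knockout. In this cross, about half of labeled neurogliaform cells keep NMDA/AMPA ratios above 1, and only about a quarter lose all synaptic NMDA current. Pooling would blur my maps. After uncaging, with inhibition blocked, I'll stimulate stratum lacunosum-moleculare and measure peak AMPA current at −70 mV, then peak NMDA current at +50 mV in 5 μM DNQX, leaving the stimulus unchanged. I'll book twice the recordings and compare cells below 1 with those above it, with reporter-negative neighbors and with wild-type cells.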